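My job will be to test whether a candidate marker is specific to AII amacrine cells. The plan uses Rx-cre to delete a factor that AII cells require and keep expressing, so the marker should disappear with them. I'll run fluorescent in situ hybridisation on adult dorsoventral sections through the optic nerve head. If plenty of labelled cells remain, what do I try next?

I'm relying on a population being gone without checking it cell by cell. Whatever a treatment fails to touch still gives signal, just as mast cells that miss a plasmid keep secreting and mask its effect on the well. Here, undeleted progenitors would make real AII cells, and I'd wrongly reject a specific marker.

Rx-cre can be complete in nasal retina yet mosaic along my cutting plane. Evidence is sparse, so I'll map the factor in our own wholemounts, marking orientation before enucleation and noting each eye's side. If that agrees, I'll cut nasotemporally and score nasal fields separately against matched controls. I'll also co-stain leftover labelled cells for the factor, since any that contain it escaped deletion.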